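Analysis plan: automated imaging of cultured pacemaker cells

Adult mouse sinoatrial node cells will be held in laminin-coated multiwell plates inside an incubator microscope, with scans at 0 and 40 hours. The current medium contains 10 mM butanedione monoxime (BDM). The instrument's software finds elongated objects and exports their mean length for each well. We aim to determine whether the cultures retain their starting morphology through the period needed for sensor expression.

The elongation filter will be disabled so that rounded cells are counted. We expect widespread shortening and rounding in BDM, as in medium alone. The default software would measure the few remaining spindles and could report no change.

Every isolation will supply wells with no supplement, BDM, about 6.5 µM blebbistatin and 20 µM (S)-nitro-blebbistatin. The last is our intended working condition, since it should preserve both length and spindle fraction. Ordinary blebbistatin should preserve length with a modest loss of spindles.

Wide fields will be sampled at random coordinates. We will report spindle percentage (100 × elongated cells / all cells) together with midline length, including rounded cells. Cell counts per field will monitor detachment. Changes will be summarized by isolation, and the axes for both outcomes will begin at zero.

Roughly three pilot isolations will provide the decline and variability needed to choose a sample size that can detect a decrease in BDM. Agreement among laboratories is incomplete, so the operator must confirm these expectations in our plates. Conclusions will stop at 40 hours and will not claim strict equivalence to fresh cells.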